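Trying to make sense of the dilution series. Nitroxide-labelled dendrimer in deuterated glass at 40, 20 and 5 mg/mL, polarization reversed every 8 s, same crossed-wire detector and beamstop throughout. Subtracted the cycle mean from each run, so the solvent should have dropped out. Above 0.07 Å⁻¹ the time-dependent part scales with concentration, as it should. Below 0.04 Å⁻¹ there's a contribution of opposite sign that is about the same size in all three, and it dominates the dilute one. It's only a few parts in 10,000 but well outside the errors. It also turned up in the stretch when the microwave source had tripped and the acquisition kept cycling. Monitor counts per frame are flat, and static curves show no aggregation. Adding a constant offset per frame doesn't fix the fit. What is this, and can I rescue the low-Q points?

My best bet is a tiny modulation of the detector's own response, locked to the framing, acting on beam that leaks past the beamstop. Independence of concentration points away from the dendrimer, and survival without microwaves points away from driven polarization. Subtracting the cycle mean removes only static background. On a crossed-wire detector, pixel response can vary over the cycle with a phase that shifts between rows, probably through the readout. That largely averages out under even illumination, but a leak hits few pixels and its modulation spreads along their wires. The residue grows toward low Q, which is why a flat offset fails.

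Detectors differ, so check yours. Map the modulation's phase in the bright pixels and look for regular steps between rows. Then compare radial averages from rows crossing the leak with strips avoiding it, which should agree for isotropic scattering. Don't normalize frames by a beam spot, since this effect mimics a transmission change there.

Use the tripped stretch to exclude three alternatives:

- Overall efficiency or live time may vary, through pickup from the switching electronics. The residual divided by the mean raw counts would then be flat in Q. Only then will one multiplicative factor per frame correct it.
- The apparent beam position may shift, through readout pickup or mechanical movement. The 2D difference would show opposite signs on opposite sides of the beamstop. Fit the image's spatial gradients and enlarge the mask.
- If a neutron flipper or RF sweep performs the reversal and kept running, leftover solvent polarization could modulate transmission, and hence the halo. That would fade as the nuclei relaxed, and would need a transmission correction per frame, calculated from the NMR polarization.

The low-Q points are probably recoverable. Subtract a blank's time-dependent part from each sample's at every Q, on a common scale. To reduce noise, fit sine and cosine terms over the cycle and subtract both, since signal and artefact can differ in phase. The tripped stretch can serve if it has enough counts and no remaining polarization signal. Otherwise use the 5 mg/mL run, allowing for its removing an eighth of the 40 mg/mL signal and a quarter of the 20. Check that the corrected curves collapse when divided by concentration, or by the concentration difference if you subtracted the dilute run.

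As a cross-check, fit each Q and frame linearly against concentration, after allowing for static transmission. The intercept is the shared background and the slope is your signal, provided the polarization was comparable, which your high-Q scaling supports. Both routes assume the artefact repeats between runs, so also fit each run with your signal model plus a smooth background varying in Q and time, including polarization-dependent incoherent scattering constrained by NMR. Carry differences in amplitudes and time constants as systematic error, and cut at the Q where the routes diverge badly.

Next time, minimize the leak, interleave microwave-off cycles and run an undoped glass with all switching active, identical frames and beamstop, and comparable statistics.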